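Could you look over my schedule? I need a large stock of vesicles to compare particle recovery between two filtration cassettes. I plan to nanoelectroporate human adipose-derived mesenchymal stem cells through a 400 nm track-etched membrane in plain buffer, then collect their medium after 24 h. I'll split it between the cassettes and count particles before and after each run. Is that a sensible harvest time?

Yes, it is. A day-long collection is a problem when these cells are porated with plasmid to load vesicles with mRNA, because that cargo peaks at about 8 h and later vesicles lower the average loading. You are pulsing in plain buffer and measuring particle recovery, so you have no plasmid transcript to dilute. Release surges even without plasmid, and the late particles count toward your stock too. Harvest at 24 h, split the medium, and calculate each cassette's recovery as total particles out divided by total particles in.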